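In mosquito infection assays, how the cups of mosquitoes are lit and covered around the blood meal changes the readout. *Anopheles coluzzii* kept in dark enclosures before, during and after a membrane feed on *Plasmodium falciparum* are infected more often, and carry more oocysts (parasite cysts on the midgut), than mosquitoes under standard lighting. This happens even when both groups feed at the same time of day, with no detectable difference in meal size. Matching feeding time is therefore not enough to make groups comparable, and keeping only engorged females may not be either. If controls are covered and treated cups are not, an inactive treatment could appear to block transmission. One possible reason for the effect is that darkness mimics natural feeding and resting conditions, though the enclosure could instead act through temperature, humidity or disturbance.

1. Give treated and control cups the same lighting and the same containers before, during and after the feed. Which stage matters is unknown, so match all three. If you use several rooms or shelves, put both groups in each.

2. Choose one regime for the whole experiment. If controls in afternoon feeds are too weakly infected to reveal a reduction, use the dark regime for every group. Conditions that work are darkness for three hours beforehand, foil over the cups during feeding, and an opaque box for about 18 hours afterwards, followed by the normal cycle of 12 hours light and 12 hours dark. This is only a partial remedy, because infection still varies between feeds and can be weak.

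The effect is known for one laboratory colony and one cultured parasite strain, fed in the afternoon, with continuous darkness compared against a normal light cycle. It isn't established for other species, morning feeds, longer darkness or rooms that are merely dimmer, but do not assume that these are unaffected. To find out in such a setting, split one untreated mosquito cohort between the two lighting conditions and feed both halves simultaneously from the same culture. Repeat over several feeds, comparing the proportion infected and the oocyst counts within each feed.

Ordinary lighting is fine for a comparison when all groups share it and the controls are infected well enough to reveal a reduction. By default, light and enclose every group identically, and regard a treatment comparison between covered and uncovered cups as confounded.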